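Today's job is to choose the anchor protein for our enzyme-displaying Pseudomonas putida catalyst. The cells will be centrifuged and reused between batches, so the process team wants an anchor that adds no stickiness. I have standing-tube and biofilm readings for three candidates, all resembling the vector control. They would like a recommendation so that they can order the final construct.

My choice depends on how packed cells separate, which neither dataset measures. An anchor could look harmless in suspension yet hold a pellet together. Before recommending one, I'll spin down density-matched cultures of every candidate and the control, keep each pellet intact beneath its supernatant, and roll the tubes together at 33 rpm. I'll follow OD600 near the top for two hours, on three separate days, adjusting this provisional timing so that the control disperses gradually. An anchor with a smaller area under that curve resists release, which counts against it.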